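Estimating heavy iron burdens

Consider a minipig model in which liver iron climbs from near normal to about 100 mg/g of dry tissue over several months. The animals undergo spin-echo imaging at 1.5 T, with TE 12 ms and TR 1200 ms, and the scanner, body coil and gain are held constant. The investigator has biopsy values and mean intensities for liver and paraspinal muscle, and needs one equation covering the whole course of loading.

The conventional liver-to-muscle ratio suits this acquisition. On a stable scanner, a muscle denominator tends to cost precision when TR is short and iron stays below about 34 mg/g. This protocol uses TR 1200 ms over a much wider range, where the ratio performs about as well as liver alone, or slightly better. Therefore, fit ln(iron) = a + b × (liver/muscle), and exponentiate the fitted value to estimate iron. Because the supporting evidence is limited, check predictions against biopsies from animals excluded from the fit.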